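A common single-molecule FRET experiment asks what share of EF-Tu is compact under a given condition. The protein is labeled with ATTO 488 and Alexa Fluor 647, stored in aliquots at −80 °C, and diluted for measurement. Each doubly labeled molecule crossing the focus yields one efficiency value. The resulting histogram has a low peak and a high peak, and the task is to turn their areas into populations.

Efficiency follows E = 1/[1 + (R/R₀)⁶], so with R₀ = 53 Å, compact molecules at 41 Å appear near 0.82. Freezing and thawing, even flash-freezing in 25% glycerol, can add an overlapping population at 0.9–1. If its share is f, a true compact fraction p reads as f + (1 − f)p.

Because f is unpredictable, no fixed correction works. Instead, measure freshly labeled, never-frozen protein. Check every thawed backup with GDP against a never-frozen reference, and relabel if the fraction above 0.9 rises beyond the variation among fresh replicates.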